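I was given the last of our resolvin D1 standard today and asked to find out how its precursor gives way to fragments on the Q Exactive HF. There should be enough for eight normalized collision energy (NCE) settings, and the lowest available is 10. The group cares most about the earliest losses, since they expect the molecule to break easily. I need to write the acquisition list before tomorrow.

Most people would pack settings between 10 and 16. But mediator spectra on this instrument are often constant below about 18, and fragility is no guarantee of an exception, so I could spend the vial repeating one spectrum. That boundary isn't established for every compound, so I'll first compare replicates at 10, 18 and 20. If only 20 differs, I'll add 22, 24, 27, 32 and 40. If 10 and 18 differ, I'll sample lower, and if all three match, higher. I'll trust fitted curves only above the flat stretch.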